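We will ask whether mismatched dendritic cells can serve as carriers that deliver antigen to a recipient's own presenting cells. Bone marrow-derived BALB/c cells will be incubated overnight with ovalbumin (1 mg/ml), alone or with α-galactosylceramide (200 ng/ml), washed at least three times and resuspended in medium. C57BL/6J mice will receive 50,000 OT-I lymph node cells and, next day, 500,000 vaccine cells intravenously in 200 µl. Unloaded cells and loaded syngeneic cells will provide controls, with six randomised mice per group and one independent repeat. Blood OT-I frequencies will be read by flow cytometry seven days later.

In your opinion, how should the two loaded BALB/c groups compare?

I picture a BALB/c dendritic cell spending the night taking up ovalbumin and, in one group, loading α-galactosylceramide onto CD1d. After washing and injection, it passes through the lungs and may reach the spleen or liver. Being H-2d, it cannot display the Kb-bound peptide that OT-I cells recognise, so its antigen has to reach a host cell.

I wonder first whether it dies too soon. Host NK cells will attack it over the first day or two, with alloreactive T cells following. But invariant NKT cells respond within hours, and CD1d is essentially nonpolymorphic, so the mismatch doesn't prevent recognition. Death also hands protein and glycolipid to host cross-presenting dendritic cells. One that acquires both can receive CD40 ligand and cytokine signals from NKT cells while presenting to OT-I. Without the glycolipid, it gets similar antigen but much weaker activation, and the developing alloresponse is unlikely to make up the difference.

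Could free ovalbumin mimic the transfer? If each wash leaves roughly 1 to 2% of the fluid, three washes bring 1 mg/ml down to several nanograms per millilitre or less, leaving around a nanogram in the injection. Soluble ovalbumin is cross-presented inefficiently and generally needs doses orders of magnitude higher. Protein leaking afterwards is a fraction of a small cellular cargo, diluted into the whole mouse, so I expect it to contribute little beside the efficiently captured cell-associated material.

I therefore expect the ovalbumin plus α-galactosylceramide BALB/c group to have clearly higher day-seven blood OT-I frequencies, as a rough estimate severalfold higher. The ovalbumin-only group should respond weakly, perhaps little above the unloaded controls. That result would support delivery of antigen to host presenting cells, with NKT activation making the priming effective.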